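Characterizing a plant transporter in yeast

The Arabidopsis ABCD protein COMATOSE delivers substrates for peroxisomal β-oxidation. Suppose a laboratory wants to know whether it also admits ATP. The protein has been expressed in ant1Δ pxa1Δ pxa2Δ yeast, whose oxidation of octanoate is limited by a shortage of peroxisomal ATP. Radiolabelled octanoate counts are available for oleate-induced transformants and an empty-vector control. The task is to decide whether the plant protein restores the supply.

The most consequential choice is the growth medium. Oleate becomes oleoyl-CoA, which apparently competes with ATP at transporters that handle it well. A negative result from these cultures is therefore inconclusive. Ethanol avoids this substrate load while leaving sufficient β-oxidation to measure.

1. Use a promoter that works without oleate, such as CTA1, and preculture for at least 24 hours in selective 0.5% glucose.
2. Grow both strains overnight at 28°C in 2% ethanol medium buffered to pH 6, with no added fatty acid or Tween 80.
3. Wash and suspend the cells in 9 g/L NaCl at an OD600 of 1. Dilute tenfold into saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate.
4. Incubate sealed for one hour at 28°C, stop with perchloric acid, and trap CO₂ overnight in NaOH.
5. Compare rates, calculated as (labelled CO₂ + acid-soluble products) / (time × cell number).

Masking is known for ABCD2 and ABCD3, so test whether it extends to COMATOSE by adding oleate to parallel cultures. Because oxidation also requires CoA, verify any gain with a peroxisomal ATP sensor.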